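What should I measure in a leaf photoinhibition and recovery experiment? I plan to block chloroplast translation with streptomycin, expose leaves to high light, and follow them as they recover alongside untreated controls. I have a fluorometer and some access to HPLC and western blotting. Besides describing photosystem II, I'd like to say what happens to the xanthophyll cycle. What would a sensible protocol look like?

Most people would start by comparing Fv/Fm and, if the curves match, assume normal pigment recovery because zeaxanthin epoxidase (ZEP) is nuclear-encoded. That can underestimate zeaxanthin retention. Streptomycin can slow epoxidation even after mild stress that produces no extra loss of Fv/Fm, so the essential thing is to measure pigments in both treatments.

1. Infiltrate dark-adapted leaves for one hour with 3 mM streptomycin or water.
2. For moderate stress, give 1,000 µmol photons m⁻² s⁻¹ for 30 minutes at 20°C. For severe stress, give 2,000 for eight hours at 4°C.
3. Allow four or 16 hours of recovery, respectively, at 10–20 µmol photons m⁻² s⁻¹. Darkness limits ZEP activity.
4. Take leaves before exposure, immediately afterward and throughout recovery. Darken each for five minutes, read Fv/Fm, and freeze that same tissue for HPLC.
5. Work out DEPS = 100 × (Z + 0.5A)/(V + A + Z), the de-epoxidation state, from zeaxanthin, antheraxanthin and violaxanthin. A slower descent from a similar maximum points to reduced epoxidation. Choose replication from pilot variance to detect roughly ten percentage points.
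6. Check uptake by confirming that streptomycin prevents Fv/Fm recovery after severe stress. Otherwise, a negative pigment result may just reflect poor delivery.
7. Add streptomycin to thylakoids from preilluminated leaves and follow epoxidation. Expect no inhibition, which supports an indirect effect in leaves.
8. Before claiming degradation, blot for ZEP and the photosystem II protein D1, with PsbS and the large Rubisco subunit as stable controls. Use total leaf extracts, since about half of ZEP can be stromal.

The moderate-stress effect is small and not widely replicated, and ZEP loss is established only for severe, cold stress. ZEP may respond to blocked repair itself, but this remains a hypothesis, and other translation inhibitors would need their own tests.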